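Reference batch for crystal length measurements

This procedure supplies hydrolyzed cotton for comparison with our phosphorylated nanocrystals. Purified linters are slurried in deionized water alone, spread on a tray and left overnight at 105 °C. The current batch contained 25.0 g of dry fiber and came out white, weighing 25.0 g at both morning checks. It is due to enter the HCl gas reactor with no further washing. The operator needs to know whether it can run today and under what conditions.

Mass lost in the oven after the water has gone indicates that something in the solid is decomposing. In cotton loaded with urea and phosphate, that loss lasts two to three days at 105 °C. If such cotton is taken out early and gassed unwashed, it blackens immediately and for good, apparently because of urea residues.

These linters met only water, and they are already back at their dry fiber weight. There is no urea to decompose, so overnight drying is enough and the batch can run today.

1. Record the final dry weight. It provides the basis for calculating acid retention and recovery. Extra days in the oven would accomplish nothing.

2. Blend the fiber and leave it in room air until it has gained about 6% moisture. Hydrolysis relies on this adsorbed water, in which the gas dissolves. Weigh it again so that water is not later counted as acid.

3. Load the reactor and complete the normal leak and exhaust checks, because HCl is corrosive and harmful to breathe. Clean cellulose tolerates the gas at room temperature, so no preliminary color test is needed.

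4. Admit HCl to about 1.1 bar and hold for four hours. Matching the exposure used for the phosphorylated batches keeps the comparison meaningful.

5. Flush out the gas before opening, then weigh the solid. Expect it to retain about 0.07–0.08 g HCl per gram of cellulose. Phosphorylated batches hold more because phosphate consumes acid, so the lower figure is no reason to repeat the exposure.

6. Suspend the solid in water and neutralize to pH 6.5 to end the acid treatment. Wash to below 50 µS/cm to remove the salt.

7. Disperse a dilute portion for microscopy. Unmodified crystals carry little charge and clump readily, so measure only particles whose two ends are visible.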